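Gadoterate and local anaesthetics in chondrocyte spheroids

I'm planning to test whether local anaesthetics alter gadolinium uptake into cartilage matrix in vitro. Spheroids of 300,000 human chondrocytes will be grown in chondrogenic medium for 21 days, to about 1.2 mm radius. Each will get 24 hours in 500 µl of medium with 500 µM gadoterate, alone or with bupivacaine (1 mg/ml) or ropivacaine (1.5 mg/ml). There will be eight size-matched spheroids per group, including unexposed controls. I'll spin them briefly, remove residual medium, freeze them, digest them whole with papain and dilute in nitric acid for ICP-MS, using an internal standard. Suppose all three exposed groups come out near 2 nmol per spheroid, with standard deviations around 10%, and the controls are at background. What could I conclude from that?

Each spheroid occupies roughly 7 µl, so 2 nmol means about 280 µM, over half the bath concentration. Whole digestion loses location, so could this all be superficial? A 100 µm rim at bath concentration would hold only about 0.8 nmol, and hydrophilic gadoterate binds matrix too weakly to concentrate there. It should also diffuse to the centre within a few hours, well inside your 24. The amount fits distribution throughout, with partial exclusion of the anion by negatively charged proteoglycans.

You could conclude that gadoterate enters the spheroids substantially, and that neither anaesthetic at these doses changes 24-hour uptake by more than roughly 10–15%.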